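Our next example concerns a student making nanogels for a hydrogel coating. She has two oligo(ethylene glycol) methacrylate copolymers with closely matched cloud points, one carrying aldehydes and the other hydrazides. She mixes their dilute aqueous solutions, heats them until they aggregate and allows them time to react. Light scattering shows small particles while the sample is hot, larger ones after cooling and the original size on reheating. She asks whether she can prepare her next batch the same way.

Yes, she can. Recall when heating in water gives trouble. If you ask a small dithiol and an amine to crosslink an acrylate-bearing polymer, the collapsing chains probably leave those reagents largely in the surrounding water. You can then get aggregates that dissolve as soon as they cool. For that chemistry, you would dissolve the three components together in tetrahydrofuran and drip them into hot water.

Now look at where her reactive groups sit. Both are attached to polymers, and those polymers collapse at nearly the same temperature. Aggregation itself brings the aldehydes and hydrazides together. There is no small crosslinker to be left outside, so she has no reason to introduce an organic solvent.

Her measurements also mean what they appear to mean. Unlinked chains would have gone back into solution below the cloud point, whereas her particles took up water and remained intact. She should keep the same concentrations, mix in water and heat as before, recording size and scattering intensity through a cooling cycle as her routine batch check.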